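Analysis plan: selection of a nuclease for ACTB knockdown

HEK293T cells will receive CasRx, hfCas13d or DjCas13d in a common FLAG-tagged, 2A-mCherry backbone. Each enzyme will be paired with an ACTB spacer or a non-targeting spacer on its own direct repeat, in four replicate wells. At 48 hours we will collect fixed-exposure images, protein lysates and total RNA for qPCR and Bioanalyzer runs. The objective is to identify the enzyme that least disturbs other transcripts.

Enzymes will be ranked by mCherry retention, calculated separately for each as (targeting signal − background) / (non-targeting signal − background). Among those with comparable ACTB knockdown, the enzyme nearest one will be selected. The enzyme-by-guide interaction in a two-way ANOVA will test whether differences exceed replicate variation. Because no guide targets mCherry, its guide-dependent loss indicates collateral activity.

Bioanalyzer results will neither rank nor exclude a candidate. Cleavage of 28S rRNA may be a substrate preference of CasRx and its derivatives, so it can invert the order: DjCas13d can leave rRNA whole while altering far more genes than hfCas13d. Integrity numbers and depletion of the Cas13 protein are also unreliable and will not be scored.

FLAG blots of non-targeting wells will check expression. Unless the dirtier enzyme is the less abundant one, it will be titrated down with filler DNA and retested.

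Reporter ranking has limited validation, all on overexpressed targets. Ties will go to triplicate RNA-seq against each enzyme's own control, counting genes changed at least 1.4-fold in either direction at adjusted p below 0.1.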